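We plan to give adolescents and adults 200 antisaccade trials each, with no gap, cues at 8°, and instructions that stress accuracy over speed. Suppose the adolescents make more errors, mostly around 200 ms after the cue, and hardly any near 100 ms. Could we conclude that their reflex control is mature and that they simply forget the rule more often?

You would be assigning a cause to errors from their timing, in a task where people set their own pace. Errors can only occur when responses occur, so an interval may be free of them because nobody responds in it. Your instructions discourage early saccades, and in non-urgent human tasks reflex-like errors often come at 160–250 ms anyway. You could therefore label capture as forgetting, and miss a real immaturity. The total error rate won't rescue you, because it merges capture, lapses and response timing.

To tell them apart, measure the proportion correct at each cue-to-saccade time. Have fixation offset command the movement, with the cue following by 0–350 ms and a deadline of 450 ms from offset. Keep the quick guesses, and budget for several thousand trials per person. In this urgent form, capture typically shows as a fall below chance near 100 ms, although findings are inconsistent across labs and you should confirm it in both groups. A deeper dip or later recovery to 75% would point to weaker resistance. Attribute errors to lapses only once each group's curve has stopped rising.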